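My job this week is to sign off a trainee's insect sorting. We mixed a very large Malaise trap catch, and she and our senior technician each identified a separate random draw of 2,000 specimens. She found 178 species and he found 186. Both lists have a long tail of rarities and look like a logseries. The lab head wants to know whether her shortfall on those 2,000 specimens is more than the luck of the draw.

The usual approach is Fisher's variance for a species count, and its flaw is that it levels off near α ln 2, where α is the logseries diversity parameter. Attached to an extrapolated regional total, it takes no account of how little was collected. With 1% of a region sampled, the real standard error is around three to five times larger and must be recomputed from the observed counts and areas.

Does that affect me? Both numbers are direct counts from 2,000 specimens of one mixed catch, and the question concerns draws of exactly that size. I am estimating no unseen species. Variation between such draws is what Fisher's formula describes, so I can use it as it stands.

1. I will confirm the fit for each list, looking for about twice as many singletons as doubletons and running a chi-squared test on grouped abundances.

2. If the two people sort equally well, they share one expected count, which I estimate by their mean, s = 182. Solving s = α ln(1 + n/α) with n = 2,000 gives α ≈ 49.

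3. The variance of one count is

   Var(s) = α ln[(2n + α)/(n + α)] − α²n/(n + α)² ≈ 32.

   That is a standard error of about 5.7 species. It lies close to √(0.69α), as it should for this purpose.

4. The draws are small portions of the catch and effectively independent, so their variances add. The difference has a standard error of √64 = 8, and chance gaps should stay within about 16 species 95% of the time.

5. The actual gap is 8 species, which is only one standard error.

Provided the fit holds, I will tell the lab head that her shortfall is well within ordinary sampling variation. Similar totals do not prove that her names are right, so I will also do our routine check of her vouchers.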